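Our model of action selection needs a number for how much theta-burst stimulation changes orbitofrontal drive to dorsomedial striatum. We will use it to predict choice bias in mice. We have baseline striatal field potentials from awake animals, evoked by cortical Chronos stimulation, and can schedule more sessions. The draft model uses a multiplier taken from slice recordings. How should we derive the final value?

Measure the multiplier in your own mice against time-matched, test-pulse-only controls. Each amplitude reflects electrode gain, drift and induced change. Dividing by baseline cancels gain, leaving approximately S = 1 + drift + effect in stimulated mice and C = 1 + drift in controls. Using animal averages, the multiplier is therefore 1 + S − C.

Slice effects transfer only sometimes. Here, expect about 1 for theta-burst or 5 Hz, and well below 1 after five minutes at 60 Hz. Evidence is slim and varies between labs, so confirm your value before predicting choices.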